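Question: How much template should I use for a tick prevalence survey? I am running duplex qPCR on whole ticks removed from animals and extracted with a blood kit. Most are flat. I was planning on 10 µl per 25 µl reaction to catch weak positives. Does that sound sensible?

Best answer: You could undercount infected ticks. Even flat ticks from hosts can inhibit qPCR after a blood kit. Some extracts lose a target entirely while others look normal, so watching for late Cq values misses it. Use 2 µl in duplicate. Results vary between labs, so check yours by spiking both targets into 40–50 negative extracts spanning your hosts and feeding stages. Compare 2, 5 and 10 µl with a spike-only control, and count outright failures for each target. Accept only a volume with none, going lower if necessary.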